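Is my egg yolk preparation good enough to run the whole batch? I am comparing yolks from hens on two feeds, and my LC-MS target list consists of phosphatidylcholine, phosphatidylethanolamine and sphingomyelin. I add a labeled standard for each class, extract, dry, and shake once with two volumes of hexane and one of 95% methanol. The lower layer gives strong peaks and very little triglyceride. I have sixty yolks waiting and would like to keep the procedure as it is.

Yes, go ahead. The water in 95% methanol becomes a problem when you need ceramides, because it cuts their signal in the lower layer by more than half compared with anhydrous methanol. Your list contains only phosphatidylcholine, phosphatidylethanolamine and sphingomyelin, all of which favor methanol at that water content. Although sphingomyelin has a ceramide backbone, its polar head group keeps it with the other phospholipids. Your fat removal is already adequate, so process all sixty yolks the same way and quantify each class against its labeled standard as usual.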